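When does a signal belong to the thing we name it after? In maize leaves fed labelled carbon dioxide, the share of malate eventually labelled is often called the photosynthetic pool. It can overstate that pool, probably because other malate labels slowly too, so the first 20 seconds are used instead.

Likewise, dye attached to a preparation of virus-like particles may sit mostly on cell-derived vesicles purified alongside them. The sample glows although few of the intended particles do. In both cases, bystanders enlarge a total that is assigned to one component.

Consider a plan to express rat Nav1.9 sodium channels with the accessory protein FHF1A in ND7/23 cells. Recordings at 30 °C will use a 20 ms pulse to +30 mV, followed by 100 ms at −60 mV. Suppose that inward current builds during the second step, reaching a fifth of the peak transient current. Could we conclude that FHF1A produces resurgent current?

That conclusion assigns all delayed current to one process, so anything else flowing would exaggerate it. As in the leaf, a late reading gives slower contributors time to accumulate. As with the vesicles, they might supply nearly everything, making an ineffective FHF look effective.

In human Nav1.9 in HEK293 cells at room temperature, FHF-mediated resurgence peaks at about 2 ms. The slowly building current needs no FHF, and is probably window current from channels recovering and reopening. For warmer rat channels this is a suspicion to test. Record without FHF1A and extend the step to 1 s. Window current should appear in both groups and persist, whereas resurgence should form a decaying hump that controls lack. Measure any such hump after control tails fade and before the slow rise, without subtracting the late current.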